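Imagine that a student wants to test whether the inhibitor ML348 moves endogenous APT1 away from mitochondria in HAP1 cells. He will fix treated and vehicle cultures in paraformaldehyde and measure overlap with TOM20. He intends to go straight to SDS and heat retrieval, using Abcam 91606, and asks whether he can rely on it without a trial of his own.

No, he cannot, because the outcome is not consistent between labs. The trial he needs follows from what makes up an image:

Observed signal = detected APT1 + background.

Preparation can alter both terms. Triton can leave the first near zero, while retrieval reveals mainly mitochondrial staining. Depletion removes APT1 and leaves background, so for a given preparation:

Control signal − depleted signal ≈ detected APT1.

If this difference is zero, an unchanged image after ML348 says nothing about APT1. Nor can APT1-mCitrine serve as the standard, since its tag causes a Golgi and plasma membrane pattern.

He should therefore measure the difference twice. One pair of control and depleted coverslips gets 0.1% Triton for 5 minutes. The other gets 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, for 30 minutes, then 5 minutes submerged at 95°C.

A clear difference with Triton justifies Triton, and conflicting specific patterns require fractionation. If only retrieval gives a difference, he should use it for both the ML348 and vehicle cultures.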